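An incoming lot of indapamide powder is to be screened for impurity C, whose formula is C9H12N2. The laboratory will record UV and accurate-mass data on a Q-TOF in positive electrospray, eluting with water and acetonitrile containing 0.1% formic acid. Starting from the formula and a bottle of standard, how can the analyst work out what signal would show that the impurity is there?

The neutral molecule has a monoisotopic mass of 148.1000, and protonation predicts m/z 149.1073. Yet impurity C may reach the detector mostly two hydrogen atoms lighter. Subtracting 2.01565 gives 147.0917, far outside a ±0.003 Da window around the prediction. A single trace could therefore miss most of the signal, so extract each mass separately.

Arithmetic cannot say which to measure, but a freshly dissolved standard can. Acquire it in full scan at low collision energy. Ions formed from it after the column must follow its UV peak, so if 147.0917 elutes elsewhere or is absent, use 149.1073. If both follow the peak, try 147.0917 first and keep the one with the better reproducible signal-to-noise ratio in spiked drug solution. A solitary 147.0917 might reflect oxidised standard, so verify the material by NMR or against a new lot before adopting it.

The lighter ion is C9H11N2⁺, which is also the formula of protonated 2-methylindol-1-amine. Identity must therefore come from chromatography. Confirm separation from that degradant if it is available, and assign impurity C only at the standard's retention time.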